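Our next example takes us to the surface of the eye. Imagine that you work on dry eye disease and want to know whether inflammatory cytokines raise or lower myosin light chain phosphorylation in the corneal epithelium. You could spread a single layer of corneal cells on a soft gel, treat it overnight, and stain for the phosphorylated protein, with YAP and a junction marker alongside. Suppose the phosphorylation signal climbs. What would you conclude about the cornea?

So far, you have learned about a single layer of cells, and the corneal epithelium has several. That distinction matters in human skin models. Psoriasis-like cytokines raise myosin light chain phosphorylation in keratinocyte monolayers, soft gels included, yet lower it in reconstructed epidermis at 24 hours. Junctions break down and YAP enters nuclei in both, so your two extra stains cannot tell you which way myosin went.

For cornea, assume neither a reversal nor agreement. Grow stratified corneal epithelium alongside your monolayers, and give both the same cytokines for the same time, each with untreated controls. Repeat this across several independent cultures, confirming stimulation by a rise in IL-8. Section the tissue, stain both models for mono- and diphosphorylated light chain, and measure background-subtracted intensity per field. Then calculate treated minus untreated within each model.

If the signs match, you can use monolayers provisionally for that condition. If they differ, report the tissue's direction and run the rest of your dry eye project in stratified cultures.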